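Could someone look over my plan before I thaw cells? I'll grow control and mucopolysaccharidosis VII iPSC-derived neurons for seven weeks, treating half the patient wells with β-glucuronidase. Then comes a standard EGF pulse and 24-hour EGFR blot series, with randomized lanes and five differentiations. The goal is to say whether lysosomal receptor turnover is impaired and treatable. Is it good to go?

Best answer: Compare the width of your claim with the width of your assay. You're using one example to certify a system that handles many things in different ways. Such systems can break selectively, and an example that bypasses the break looks the same before and after it is mended.

EGFR seems to be just such an example. You could get three matching curves and write that turnover is intact and enzyme does nothing. Yet these neurons can leave the coxsackievirus and adenovirus receptor (CAR) undegraded, and enzyme puts that right. Its lipid-raft entry route is probably responsible, although the data are sparse.

Add CAR before you start, and keep using neurons, since progenitors can hide the defect. Plate extra wells for all three groups, and bind recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C. Change to ligand-free medium at 37°C and collect at 0, 0.5 and 2 hours, after confirming that this gives clear loss in your control neurons. Plot each receptor separately as a percentage of baseline. If only CAR stays high, call the defect cargo-selective.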